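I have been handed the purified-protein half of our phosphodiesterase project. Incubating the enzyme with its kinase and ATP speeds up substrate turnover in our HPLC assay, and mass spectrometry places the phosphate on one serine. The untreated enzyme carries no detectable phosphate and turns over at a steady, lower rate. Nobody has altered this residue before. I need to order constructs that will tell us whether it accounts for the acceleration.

My reflex is alanine, but if that kills the enzyme, losing activation proves nothing. At Ser-505 of phospholipase D1, alanine reportedly abolishes basal activity, whereas glutamine blocks phosphorylation and spares it. That is only one site, so I will order both.

Before adding kinase, I will assay equal amounts of protein and calculate (mutant − blank)/(wild type − blank), using an empty-vector preparation as the blank. I will keep whichever gives about one within replicate scatter, however little it resembles serine. If neither does, these mutants cannot answer our question.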